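**Study guide: Apparent disappearance**

An antibody can lose sight of a protein that stays in place, because the small region that it recognises has been changed or covered.

A standard antibody to PSD-95 marks synapses in resin sections of surgical brain tissue, but hardly any in autopsy tissue. Other clones show that the protein persists. One site is possibly modified or hidden after death.

Astrocytes that express the reporter GFP can look almost blank beside neurons in antibody-stained, fixed brain. Heating strengthens their signal, probably by reversing masking from fixation. In neither case does bright staining in one place guarantee detection in another.

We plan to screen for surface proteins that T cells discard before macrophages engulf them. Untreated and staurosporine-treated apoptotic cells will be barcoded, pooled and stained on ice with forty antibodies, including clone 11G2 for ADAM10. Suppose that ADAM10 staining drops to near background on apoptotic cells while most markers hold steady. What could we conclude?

Each protein is represented by one epitope across two cell states, so selective concealment would look exactly like selective disposal.

| Target | Dim group | Suspected obstacle | Tempting claim |
|---|---|---|---|
| PSD-95 | Autopsy tissue | Postmortem change | Synapses are lost |
| GFP | Astrocytes | Fixation | Expression is neuronal |
| ADAM10 | Apoptotic cells | Altered membrane | ADAM10 is discarded |

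The steady markers say nothing about access to ADAM10. Clone 11G2 scarcely labels apoptotic T cells even though ADAM10-dependent shedding is rising, probably because exposed phosphatidylserine draws its binding site too close to the membrane. Alone, it establishes neither loss nor unchanged abundance.

Record the hit as reduced 11G2 epitope accessibility. Then sort intact annexin V-positive and negative cells, surface-biotinylate equal numbers on ice, and measure streptavidin-captured mature ADAM10 on a denaturing blot. Keep ADAM10 on the list of lost surface proteins only if that measurement falls too.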